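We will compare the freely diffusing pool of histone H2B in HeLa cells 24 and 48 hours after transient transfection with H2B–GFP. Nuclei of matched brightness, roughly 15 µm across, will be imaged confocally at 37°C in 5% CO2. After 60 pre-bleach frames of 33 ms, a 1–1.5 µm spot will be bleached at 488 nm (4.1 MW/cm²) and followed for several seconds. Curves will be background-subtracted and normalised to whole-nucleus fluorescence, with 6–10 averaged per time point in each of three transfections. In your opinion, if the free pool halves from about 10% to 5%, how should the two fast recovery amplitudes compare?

For the amplitude to halve, the recovery you record must come mainly from free histone entering the spot, so it helps to compare the rates. With a spot radius of about 0.6 µm and a diffusion coefficient of roughly 10–30 µm²/s, the characteristic time, w²/4D, is about 3–9 ms. Your frames take 33 ms. Most of the free pool will therefore equilibrate during the bleach and first frame, leaving perhaps a fifth of its recovery visible. That is roughly two percentage points for a 10% pool and one for a 5% pool. Nucleosomal H2B exchanges over many minutes to hours and adds almost nothing.

The competing signal comes from GFP itself. A 488 nm bleach puts some molecules into a reversible dark state, from which they return over about a second to tens of seconds, depending on the imaging light. This affects the bound 90–95% of the histone, so it produces recovery without any movement. Only about 2% of the bleached signal needs to return to rival the visible diffusion, and roughly 5–15% is plausible, although the value at your bleach intensity needs measuring. The pre-bleach frames settle switching caused by imaging, but not that caused by the bleach pulse. Whole-nucleus normalisation cannot remove it either, because the spot occupies 1% or less of the nuclear area.

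Taking 10% reversion as an illustration, the amplitudes would be about 19% and 14.5% even if you captured all the diffusion. With most of it missed, they become about 11% and 10.5%.

I would expect similar amplitudes, with the 48-hour value only slightly lower and nowhere near half, so a real halving could easily be overlooked. Use a much larger bleach region to slow the diffusive recovery, and correct for reversion measured by bleaching whole live nuclei at matched local dose and imaging settings. Alternatively, bleach half the nucleus and measure fluorescence loss from the unbleached half, which reports actual movement.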